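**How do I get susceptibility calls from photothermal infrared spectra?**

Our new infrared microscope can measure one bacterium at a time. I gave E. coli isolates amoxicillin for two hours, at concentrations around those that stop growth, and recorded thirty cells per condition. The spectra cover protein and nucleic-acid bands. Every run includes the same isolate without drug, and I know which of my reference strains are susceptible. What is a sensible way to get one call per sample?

Amoxicillin can push susceptible cells towards opposite nucleic-acid-to-protein balances while leaving others unchanged. A sample mean can therefore look resistant, and a linear classifier struggles because responders flank the controls.

Take each cell minus its own run's drug-free mean. Using susceptible references, train an RBF support vector machine on those differences, with untreated and inhibitory-dose cells as the classes. Predict cell by cell, and call a sample susceptible when most show an effect at the susceptible breakpoint. This comes from limited Raman evidence, so benchmark it against averaging on unseen infrared runs.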